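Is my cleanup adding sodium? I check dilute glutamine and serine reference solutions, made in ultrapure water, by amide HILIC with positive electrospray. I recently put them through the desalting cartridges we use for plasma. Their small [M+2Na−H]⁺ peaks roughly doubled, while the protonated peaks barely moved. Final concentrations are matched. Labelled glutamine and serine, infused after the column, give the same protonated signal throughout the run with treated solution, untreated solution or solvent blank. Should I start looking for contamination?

Yes, sodium picked up during preparation is the sensible reading.

There is a situation in which bigger adduct peaks accompany successful desalting. Plasma carries enough sodium to suppress ionization severely, and removing most of it can restore so much signal that polar amino acids eluting after it give larger adduct areas. That requires suppression in the untreated sample. Your solutions start in ultrapure water, and their infusion traces match the blank, so there was no suppression to relieve. With the protonated areas steady, your larger peaks mean that a greater share of the ions carries sodium.

You can troubleshoot in the ordinary way.

1. Reinject treated and untreated solutions alternately, with solvent blanks between them. This confirms that the difference follows the preparation and is not drift or carryover.
2. Extract the sodium formate cluster at m/z 226.95 and compare its area between them. A small addition may be hard to see, so keep following the adducts too.
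3. Take ultrapure water through the entire procedure. Add your amino acids at the end and compare their adduct areas with those of a directly prepared solution.
4. Repeat that test on each component separately, including the conditioning solvent, the eluents, the cartridge and the drying tubes. Drying concentrates any salt they contribute.
5. Replace whichever component raises the adducts. Glass is a common source of sodium, so try polypropylene containers. If the cartridge is responsible, check whether it is supplied in the sodium form, then condition it as the manufacturer directs or try another lot.
6. Prepare the reference solutions again and confirm that the adduct areas return to their untreated level while the protonated areas hold.

For routine checks of these clean solutions, you can simply dilute and inject them, since they contain almost no salt to remove.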